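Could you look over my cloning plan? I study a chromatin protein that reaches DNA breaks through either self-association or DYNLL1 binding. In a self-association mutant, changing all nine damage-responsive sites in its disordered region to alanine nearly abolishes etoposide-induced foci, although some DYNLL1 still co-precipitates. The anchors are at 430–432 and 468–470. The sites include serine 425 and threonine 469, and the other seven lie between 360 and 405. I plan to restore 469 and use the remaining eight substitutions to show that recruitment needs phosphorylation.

Results like yours arise because each alanine both prevents phosphorylation and replaces a side chain that a partner may touch. DYNLL1 holds roughly eight residues, reaching mainly upstream of its anchor, so changing 425 could weaken the first motif while changing 469 weakens the second. Those losses accumulate, and without self-association the remaining binding may be too little for foci. Restoring only 469 leaves the ambiguity in place.

1. Define the full footprints. Include each anchor, at least five preceding residues and a short downstream margin, for example 425–434 and 463–472. Count doubtful positions as inside.

2. Restore both 425 and 469, leaving seven alanines in your main construct. This is the most important change. Do not assume that a conservative replacement, or changing the adjacent kinase-recognition residue, would be harmless within these windows.

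3. Starting again from the parent, build 425 alone, 469 alone and both together. Each single mutant must leave the other motif entirely native.

4. Score foci and quantify co-precipitated DYNLL1 relative to bait for all four, alongside the parent and a control with both anchors disabled. Look for partial losses. Stay in the self-association mutant, since the intact protein can hide a binding defect.

5. Measure binding with and without etoposide. If activating the kinase makes no difference, weaker binding by a mutant probably reflects an altered binding site.

6. Compare unphosphorylated wild-type and mutant fragments in vitro, where a difference cannot come from lost phosphate. This is worth doing because the evidence for the upstream effect is narrow and the contact is inferred from other complexes.

If the seven-alanine protein forms foci, those seven sites are dispensable for recruitment, while phosphorylation at 425 and 469 remains an open question. If foci and binding decline together, you need further evidence before crediting phosphorylation.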